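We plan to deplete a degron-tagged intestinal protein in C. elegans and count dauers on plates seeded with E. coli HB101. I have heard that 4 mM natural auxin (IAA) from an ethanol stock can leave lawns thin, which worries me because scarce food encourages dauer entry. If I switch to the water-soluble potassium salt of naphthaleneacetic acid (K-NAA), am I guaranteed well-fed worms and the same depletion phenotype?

No, although 1 mM K-NAA is your best opening bet. At about 4 mM, OP50 lawns do grow worse with ethanol-dissolved IAA or naphthaleneacetic acid than with K-NAA in water. For HB101 or lower doses, check by comparing identically seeded plates.

The phenotype may not carry over, because IAA and K-NAA can give different outcomes and neither consistently wins. Count dauers in a pilot with both, including matched solvent plates and untagged worms, particularly before believing a negative. Begin with 1 mM K-NAA, and go higher only if depletion is inadequate.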